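Dear colleague,

A fly geneticist would naturally assume that a genetic switch catalogued as salivary-gland-specific acts only there. Yet when several such switches drive a cell-death gene, every larva dies, although glandless larvae can survive on soft food. The switches probably act in vital tissues too. A label's reputation covers only the places where someone has looked. Now to your plan.

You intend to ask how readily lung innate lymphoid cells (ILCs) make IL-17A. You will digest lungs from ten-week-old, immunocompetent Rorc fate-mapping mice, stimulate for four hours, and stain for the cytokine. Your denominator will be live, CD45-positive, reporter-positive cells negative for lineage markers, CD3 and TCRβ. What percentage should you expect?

One labelling rule decides whose behaviour you measure, and anything else that satisfies it will have its properties credited to your cells. Your reporter corresponds to the fly switch, and αβ T cells to the unintended tissues. They carry the reporter, vastly outnumber ILCs, and can lower CD3 and TCRβ together. Expect a blended percentage, too high or too low depending on how those T cells respond.

The geneticist must change switches, but you can add a stain. Apparent T cells can make up roughly 40–80% of this gate, and CD5 exposes them because it stays high when their receptor falls. Give it its own channel, set the boundary with a fluorescence-minus-one control and the sample's T cells, and score IL-17A only among CD5-negative cells.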